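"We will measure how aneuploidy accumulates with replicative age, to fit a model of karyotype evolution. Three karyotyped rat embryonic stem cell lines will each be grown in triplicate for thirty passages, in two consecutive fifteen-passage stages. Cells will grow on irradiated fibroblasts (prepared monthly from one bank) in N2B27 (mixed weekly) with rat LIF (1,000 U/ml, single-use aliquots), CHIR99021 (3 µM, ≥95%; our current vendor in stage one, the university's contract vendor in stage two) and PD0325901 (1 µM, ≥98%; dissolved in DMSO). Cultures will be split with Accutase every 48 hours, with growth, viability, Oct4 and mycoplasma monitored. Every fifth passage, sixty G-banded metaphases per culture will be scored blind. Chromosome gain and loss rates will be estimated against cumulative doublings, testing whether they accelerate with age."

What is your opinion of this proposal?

Across thirty passages, these cells spend about sixty days dividing under continuous GSK3 and MEK inhibition. For a changing error rate to reflect age, a late mitosis must take place in the same surroundings as an early one. Weekly medium and monthly feeders introduce some variation, but they are repeated preparations from a common recipe or bank. Single-use aliquots protect LIF, and Accutase exposure and the small DMSO dose recur throughout, so none is an obvious source of a sustained trend.

Around day thirty, however, every culture begins receiving CHIR99021 from another vendor. A specification of at least 95% purity leaves room for different impurities, and differences in salt form or solubility could shift the effective dose. Rat embryonic stem cells are particularly sensitive to the degree of GSK3 inhibition, and 3 µM is already near the range that promotes differentiation. GSK3 also helps regulate spindle microtubules and chromosome alignment. The new material could therefore alter both how often chromosomes missegregate and which aneuploid cells prosper.

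Because the switch coincides with the second half of every culture's history, a step in error rate could look like acceleration with age, or conceal it. All three lines would share the artefact, and sampling every fifth passage could hardly separate a step from a curve. Normal growth, viability and Oct4 would not exclude it, since segregation errors can increase without visibly affecting any of them.

Feeder contamination of the karyotypes is a weaker concern, because irradiated fibroblasts contribute few scorable metaphases. Expansion of fitter aneuploid clones can also bend the curve, but that is part of the evolution being modelled, and G-banding identifies recurrent karyotypes.

The proposal should go ahead with one change: reserve a single lot of CHIR99021, from either vendor, and use frozen aliquots for all thirty passages. The two products might prove equivalent, but it is quite clear that the present design risks attributing any difference between them to replicative age.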